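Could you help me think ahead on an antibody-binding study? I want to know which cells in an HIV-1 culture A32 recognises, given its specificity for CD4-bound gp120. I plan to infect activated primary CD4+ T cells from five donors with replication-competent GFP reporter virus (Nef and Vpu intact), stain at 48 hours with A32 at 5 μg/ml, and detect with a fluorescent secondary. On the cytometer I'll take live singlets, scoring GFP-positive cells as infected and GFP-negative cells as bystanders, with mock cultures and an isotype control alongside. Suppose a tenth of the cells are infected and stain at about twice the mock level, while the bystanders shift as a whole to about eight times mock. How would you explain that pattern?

Let's start with what A32 needs, which is gp120 opened up by CD4. On our infected cells, Nef and Vpu remove CD4, so most Env stays closed and the epitope is hidden. But gp120 is held on noncovalently and sheds into the medium. The neighbours still carry plenty of CD4, so they capture it in just the conformation A32 recognises.

Could our GFP-negative cells really be infected, but too recently to glow? Some probably are. To explain this pattern, though, most would have to be making Env without detectable GFP, while staining four times brighter than clearly infected cells. We would expect hidden infection to give a tail or subpopulation, and here the whole peak moves. Attached virions could contribute, but that is still Env acquired from outside.

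So we'd read this as A32 mainly recognising uninfected bystanders coated with shed gp120 bound to their CD4, while productively infected cells largely escape through CD4 downregulation. Their twofold signal fits a little residual CD4 engagement or open Env. If we want to confirm the transfer, virus-depleted culture supernatant should make mock cells A32-positive, and blocking the gp120-binding site on CD4 should prevent it.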